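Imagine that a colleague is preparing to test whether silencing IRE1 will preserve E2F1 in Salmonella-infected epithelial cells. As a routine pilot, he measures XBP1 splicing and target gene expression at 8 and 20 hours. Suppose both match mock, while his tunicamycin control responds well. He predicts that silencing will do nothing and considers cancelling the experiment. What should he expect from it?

He should measure IRE1 phosphorylation, starting 1 hour after infection, before cancelling anything. Salmonella can trigger IRE1 phosphorylation in epithelial cells with no accompanying change in XBP1 splicing or its targets. The route from IRE1 through JNK to E2F1 loss does not need splicing, so his pilot omits the branch that his prediction depends on.

Silencing could therefore preserve E2F1. Results are mixed across laboratories, however, and he needs to establish whether his cells and strain behave this way. He should collect infected and mock samples at about 1, 4, 8 and 20 hours in three independent runs, retaining the tunicamycin control. For each sample, he should score phospho-IRE1 divided by total IRE1 as one result and splicing as another. The first harvest matters because phosphorylation can decline afterwards.

If neither measure moves and the controls work, he can report no detectable activation. If phosphorylation climbs, that alone will not prove downstream signalling, so he should proceed with the knockdown and measure phospho-JNK and E2F1.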